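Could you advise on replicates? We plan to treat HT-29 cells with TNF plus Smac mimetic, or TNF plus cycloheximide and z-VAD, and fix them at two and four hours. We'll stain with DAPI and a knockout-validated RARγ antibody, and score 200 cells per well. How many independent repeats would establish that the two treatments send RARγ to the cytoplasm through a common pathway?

Stray antibody binding would be most people's concern, but your knockout validation largely answers that. Mine is that you're following one protein in dying cells and reading its movement as an instruction addressed to it. A death stimulus can release a nuclear protein selectively or along with others, and that protein's image looks much the same either way.

Your cocktails illustrate this. TNF plus Smac mimetic releases RARγ while its paralog RARα stays nuclear, whereas TNF plus cycloheximide and z-VAD releases both, for unknown reasons. You could therefore get two highly reproducible shifts and credit them to a regulated pathway that they don't share. No number of repeats would expose the mistake.

Add RARα to every treatment before settling the count. The contrast rests on limited imaging in different cell types, so establish it in your own line, with matched labeling and times that precede rupture. For each protein, subtract background and calculate C/(C+N) from the integrated cytoplasmic and nuclear intensities. Run untreated replicates first, and use their scatter to decide how many repeats you need to detect a shift in either protein. Confirm by fractionating the endogenous proteins, and call release selective only for a treatment that moves RARγ and leaves RARα behind.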